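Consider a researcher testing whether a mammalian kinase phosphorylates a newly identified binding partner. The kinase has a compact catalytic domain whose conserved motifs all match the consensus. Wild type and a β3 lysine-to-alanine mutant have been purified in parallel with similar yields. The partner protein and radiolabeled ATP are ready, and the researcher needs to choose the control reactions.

The lysine mutant is the appropriate inactive control. Substantial residual activity is a concern in divergent kinases with unusual motifs or large core inserts, where several mutants should be compared first. This enzyme has a compact, consensus core, so near-background activity is the reasonable expectation.

Incubate the partner with equal amounts of wild type or mutant, and include a reaction without enzyme. Stop within the linear period and quantify an unsaturated image. Labeling by wild type, with little in either control, supports phosphorylation of the partner by this kinase in vitro.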